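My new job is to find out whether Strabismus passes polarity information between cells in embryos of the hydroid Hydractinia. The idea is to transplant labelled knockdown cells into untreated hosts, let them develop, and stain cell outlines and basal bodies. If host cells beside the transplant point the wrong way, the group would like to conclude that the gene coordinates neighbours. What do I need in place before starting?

Above all, I need to know what transplantation does by itself. In Wnt3-depleted Clytia embryos with a local Wnt3 source, very roughly a third of grafts integrate poorly, protrude and act as aboral poles. They reorient host cells without any candidate knockdown. My species and hosts differ, so that is a reason to check. Simply scoring all survivors could give the gene credit for my surgery.

I will start with control transplants that lack only the knockdown, matching stage, tracer, size and position. I also need ungrafted embryos to establish normal shape and basal body position.

Next I will collect cortical actin z-stacks without compressing the embryos. Before looking at polarity, I will compare side views with ungrafted epithelium and flag protrusions, rosettes and elongated border cells. I will report their frequency for each treatment and exclude protruding grafts, which means preparing spare embryos.

Then I will subtract each basal body's coordinates from the apical centroid's and calculate atan2(Δy, Δx). In Clytia this points aborally, and offsets below 1 µm count as unpolarised. I will check both conventions against my ungrafted material. I will compare circular means on the oral, lateral and aboral sides of the graft, with each embryo as one replicate.

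The Clytia patterns give me something to look for. Around a rosette, polarity points inwards and runs continuously across the border. Strabismus or Flamingo knockdown breaks that continuity and reverses only aboral neighbours. The reversal is absent near the Wnt source, so I will record graft position and avoid resting a negative conclusion on grafts near the host's Wnt-producing region.

Should flush controls also turn host cells, I will try mosaics made by injecting one blastomere with knockdown reagent and tracer. That is workable at the 16-cell stage in Clytia, though not shown to be better.

I will put matched controls in the first batch and base my answer on flush grafts well away from the Wnt source.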